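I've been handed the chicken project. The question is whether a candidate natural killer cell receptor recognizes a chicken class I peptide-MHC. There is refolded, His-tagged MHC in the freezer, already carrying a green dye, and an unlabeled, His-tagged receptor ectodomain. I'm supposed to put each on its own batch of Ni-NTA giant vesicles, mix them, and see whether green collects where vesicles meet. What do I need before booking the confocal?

First, I need to know who is touching whom. Two MHC vesicles can meet in that mixture, and mouse and human class I prepared this way accumulates at such contacts without any receptor, perhaps because crowding and alignment on a membrane let feeble interactions add up. Chicken MHC might do likewise, in which case a green patch would prove nothing about our candidate.

So the first session is MHC vesicles alone, at the loading I intend to use, with a lipid dye. Beside them go CD58 alone as a negative and CD2 vesicles mixed with CD58 vesicles as a positive. I'll divide contact intensity by the sum of the two free-membrane intensities, so plain overlap gives 1. If the MHC beats both CD58 alone and the lipid dye, it binds itself.

The receptor is invisible, so its vesicles get a distinct lipid dye. If the MHC passes, I carry on. If it self-binds, I'll score only contacts with marked receptor vesicles, and keep the batch if enrichment there clearly exceeds that against marked, receptor-free vesicles.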